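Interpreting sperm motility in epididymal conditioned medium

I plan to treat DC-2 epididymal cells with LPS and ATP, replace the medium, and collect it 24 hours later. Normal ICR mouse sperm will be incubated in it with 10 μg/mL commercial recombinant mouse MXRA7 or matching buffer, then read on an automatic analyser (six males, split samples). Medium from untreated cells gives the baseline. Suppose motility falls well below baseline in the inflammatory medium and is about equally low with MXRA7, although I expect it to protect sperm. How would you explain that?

Let's start with what the protein tube brings besides MXRA7. Could it harm sperm and hide a rescue? Salts, glycerol or preservative are covered by our matching buffer. Endotoxin isn't, but a typical specification of under 1 EU/μg gives roughly 1 ng/mL at most, far below the microgram levels usually used to slow sperm acutely. The protein itself is dilute, and any toxicity would have to cancel its protection almost exactly. That is possible but unlikely, unless both groups are nearly immotile.

Next we follow the LPS and ATP. Replacing the medium removes most of both, and cell-surface enzymes degrade leftover ATP, so what the injured cells release is the likelier cause of the fall. Tubes, pipetting and counting chambers can stress or trap sperm, but our split samples share them all, and a little protein adsorption won't exhaust 10 μg/mL.

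So we would conclude that the inflammatory medium impairs motility and that this MXRA7 preparation, at this dose and exposure, gives no detectable direct protection. It could still act on the epididymal cells, which we never exposed to it, or the recombinant form could lack native activity. To test the first idea, we would add it during LPS and ATP treatment and then collect the medium.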